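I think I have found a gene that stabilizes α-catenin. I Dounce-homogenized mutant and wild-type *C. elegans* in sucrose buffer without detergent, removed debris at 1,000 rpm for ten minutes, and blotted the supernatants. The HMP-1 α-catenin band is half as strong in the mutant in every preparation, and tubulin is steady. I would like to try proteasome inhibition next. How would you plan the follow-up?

Concluding that HMP-1 is degraded could mistake relocation for loss. Even that gentle spin can pellet much of a membrane-associated protein, and the share can depend on genotype. Neither tubulin nor repetition corrects this.

First, boil matched whole worms in SDS buffer and blot them uncleared. Separately, repeat your preparation, resuspend each pellet to its supernatant's volume, and load equal volumes. Calculate p = P/(P + S) from the pellet and supernatant signals. A higher mutant p with an undiminished total means redistribution. Try the inhibitor only if the total falls.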